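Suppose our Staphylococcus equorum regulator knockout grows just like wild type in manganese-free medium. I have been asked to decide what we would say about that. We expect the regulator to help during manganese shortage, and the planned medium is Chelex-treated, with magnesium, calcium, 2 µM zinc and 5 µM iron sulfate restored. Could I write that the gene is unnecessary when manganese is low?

I could only write that it is unnecessary in that iron-containing medium. A fifth as much iron reverses the growth defect of S. aureus ΔrsaC in medium lacking manganese, iron and zinc, perhaps by standing in for manganese in enzymes. Being a relative makes S. equorum worth checking, though it does not tell me the answer.

So I would remake the base with only magnesium and calcium restored, preculture both strains overnight, and dilute 1:100. They would go into unsupplemented base, into manganese, iron or zinc individually at 1 µM, and into our planned recipe. The telling pattern is a knockout defect that manganese corrects and that iron or our recipe also lessens. That would keep the regulator a candidate and move our assays to iron-free medium.

Before claiming specificity, I would use calprotectin in defined medium to see whether losing the manganese importers worsens the defect, against the importer-deficient parent. I would also look for increased manganese-starvation reporter activity.

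I will leave "unnecessary" out of the report and schedule the add-backs.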